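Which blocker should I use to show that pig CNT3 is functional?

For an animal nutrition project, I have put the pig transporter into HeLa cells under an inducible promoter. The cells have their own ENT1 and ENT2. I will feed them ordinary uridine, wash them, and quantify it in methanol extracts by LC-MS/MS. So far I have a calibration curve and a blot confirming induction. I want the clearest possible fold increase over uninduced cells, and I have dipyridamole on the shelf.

Best answer: Try 50 nM nitrobenzylthioinosine (NBMPR) first, which blocks ENT1 and largely spares ENT2.

Shutting both routes with dipyridamole sounds cleaner, but your measurement includes uridine that the HeLa cells already contain or produce. Fuller blockade can lift the uninduced reading so much that the fold increase falls, even while the induced reading grows. Cells may be retaining uridine they would otherwise release, though nobody should treat that explanation as established.

The evidence comes from a single cell system, so check yours. Set up induced and uninduced triplicates with NBMPR, with 5 µM dipyridamole, and with neither. Apply 10 µM uridine for 10 minutes at 37 °C, wash four times in ice-cold buffer, and extract. Include uridine-free dishes for every treatment, since a raised blank points towards endogenous retention.

Normalise to protein and choose the largest induced/uninduced ratio. Do not subtract blanks for this calculation, as they can make up half the control. If you later test a drug such as gemcitabine, choose again, because it need not suffer the same penalty.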